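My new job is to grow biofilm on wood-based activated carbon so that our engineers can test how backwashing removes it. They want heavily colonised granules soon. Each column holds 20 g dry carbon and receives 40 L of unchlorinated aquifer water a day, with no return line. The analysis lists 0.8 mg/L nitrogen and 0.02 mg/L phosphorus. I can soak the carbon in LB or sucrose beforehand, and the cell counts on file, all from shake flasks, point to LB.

The question I need to answer is how much mineral each gram meets over the whole run. A flask exhausts its nitrogen and phosphorus, so LB wins by bringing its own. My columns will keep bringing both to whatever is adsorbed.

Concentration × flow × time ÷ dry mass gives about 13 mg nitrogen and 0.32 mg phosphorus per gram over eight days. Consuming 10 mg of substrate carbon takes roughly 1.2 and 0.26 mg, probably less. Sucrose is therefore my choice, and it could produce several times the biofilm of LB.

I will shake each gram for 24 hours in 50 mL of sterile 0.48 g/L sucrose, confirm uptake from the drop in dissolved organic carbon, rinse briefly and pack. The engineers should come around day eight, because numbers then decline towards those on untreated carbon by about two months.

The evidence comes from a single groundwater, so I will include LB and unloaded columns, sonicate all samples identically, and compare flow cytometry counts per dry gram.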